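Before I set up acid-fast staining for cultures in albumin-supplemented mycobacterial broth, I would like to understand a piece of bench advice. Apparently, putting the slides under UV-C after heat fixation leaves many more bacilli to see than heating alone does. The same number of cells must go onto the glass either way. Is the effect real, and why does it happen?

Yes, it is real. Heat-only smears give low counts, and something like a third of positive broths look negative. Adding UV-C removes nearly all of those misses.

Albumin and UV-C together produce a film that remains through staining, which neither does well alone. The leading explanation for the extra bacilli is that this film stops them from washing off. At the molecular level, UV might cross-link albumin to the glass, or perhaps attach some cells directly.

After drying and heating, place the slides uncovered with the smears toward the lamp. Cell-free film sets with about 10 minutes at 3.5 mW/cm² in a crosslinker, or 4 hours or longer under a cabinet's germicidal lamp, so begin there. Then stain, and check your setup by counting 100 fields against a duplicate kept under paper. Expect some cloudiness, and do not treat the slides as sterile.

UV can also reduce acid-fast staining, so compare duplicates before using it on direct specimens or sparse suspensions, or giving up a coating that works. For your broth cultures, make heat followed by UV-C the routine.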